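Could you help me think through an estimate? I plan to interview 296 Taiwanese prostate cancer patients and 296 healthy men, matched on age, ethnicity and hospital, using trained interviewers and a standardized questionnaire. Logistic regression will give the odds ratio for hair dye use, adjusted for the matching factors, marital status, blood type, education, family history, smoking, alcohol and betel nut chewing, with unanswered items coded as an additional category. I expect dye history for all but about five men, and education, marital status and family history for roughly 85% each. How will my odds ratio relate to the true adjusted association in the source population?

Let's start with what the extra category does. Among men who answered, we adjust for education normally. Among those who didn't, we pool all education levels, so some confounding survives. The same goes for marital status and family history. The five missing dye histories are under 1% of the sample and hardly matter.

How much could survive? If missingness is roughly unrelated to disease and dye use, we leave something like 15% of each variable's confounding in place. Suppose these three together inflated the odds ratio by a fairly generous 30%. We would retain roughly 4%, turning a true 2.0 into about 2.1. Age, the obvious driver of both greying and prostate cancer, is already matched and adjusted. Family history predicts cancer well but probably says little about dye use. To get a large distortion, we would need much stronger confounding, or missingness tied strongly to both case status and dyeing, and nothing here suggests either.

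Now we put that beside sampling error. If around a quarter to a third of the men use dye, our 95% interval will extend by a factor of roughly 1.5 in each direction, dwarfing that residual bias.

We might also wonder whether patients recall dye use more completely. That would push the estimate upward, but ever having dyed one's hair is memorable, and standardized interviews help. It is more of a concern for fine details of duration and frequency.

So we should expect your odds ratio to approximate the true adjusted association, provided the controls reflect dye use in the population producing the cases. The missing-category coding probably leaves it a few percent toward the estimate unadjusted for those three variables. The plan is reasonable, and multiple imputation including case status and dye use would most likely give nearly the same answer.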